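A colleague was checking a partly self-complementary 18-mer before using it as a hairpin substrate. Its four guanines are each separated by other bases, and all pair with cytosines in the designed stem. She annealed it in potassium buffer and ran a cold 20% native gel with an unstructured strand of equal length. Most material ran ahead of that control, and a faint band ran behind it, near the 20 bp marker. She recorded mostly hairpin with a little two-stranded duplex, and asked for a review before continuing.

Her interpretation is sound. A strand that pairs with itself to make a hairpin can use the same bases to pair with a second copy. The hairpin is compact and travels quickly, while the two-stranded form travels roughly like a duplex of that length. Both bands are where one would expect them.

There would be reason to hesitate if the DNA carried four runs of two guanines. In potassium, such a strand can fold alone into a two-tetrad quadruplex whose loop topology makes it slower than the unfolded chain. Calling that band a dimer would overcount its strands. Here, however, there are just four isolated guanines, and two tetrads within one molecule require eight. That explanation for the slow band is unavailable, despite the similar buffer and gel.

She can keep both labels and proceed. If the minor duplex would interfere with her assay, she can heat a dilute sample, cool it quickly on ice and check it on another gel. Her record should include the strand concentration and annealing conditions.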